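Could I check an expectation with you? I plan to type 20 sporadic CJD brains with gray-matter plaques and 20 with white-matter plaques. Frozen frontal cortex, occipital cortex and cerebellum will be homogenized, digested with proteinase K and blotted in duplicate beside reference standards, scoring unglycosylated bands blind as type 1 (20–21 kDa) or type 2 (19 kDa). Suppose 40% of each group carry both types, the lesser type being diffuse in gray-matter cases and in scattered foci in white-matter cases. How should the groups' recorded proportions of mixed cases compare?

A case gets recorded as mixed only if the tissue you homogenize contains enough of the lesser type to give a visible band. Where that type is diffuse, almost any piece should contain it, so three regions ought to serve the gray-matter group well, provided it is above the blot's detection limit.

What worries me is whether three pieces can find scattered foci. They represent a tiny fraction of the brain, and a focus that is only clipped gets diluted by surrounding tissue. Duplicate blots retest the same homogenate, and blind scoring cannot recover a band that was never sampled. If the misses fell equally on both groups, the comparison might survive, but here they fall mainly on one.

You have eight truly mixed cases per group. Purely for illustration, catching half the focal ones would give 40% against 20%. Sampling more regions, including thalamus and striatum, with several separate pieces from each and type-selective antibodies, would narrow that gap.

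As planned, expect close to 40% in the gray-matter group and a lower figure in the white-matter group, even though their true proportions are identical.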